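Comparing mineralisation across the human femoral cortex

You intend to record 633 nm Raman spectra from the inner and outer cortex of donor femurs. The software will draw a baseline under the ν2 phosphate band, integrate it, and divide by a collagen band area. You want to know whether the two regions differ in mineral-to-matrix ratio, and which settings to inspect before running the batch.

Inspect the band's low-wavenumber edge first. Human femur measured this way has an organic-matrix shoulder near 393 cm⁻¹, extending over about 380–410 cm⁻¹. Integrating from one foot of the band to the other counts it as mineral and makes the ratio too high. Moving the baseline point onto the shoulder can cut away genuine phosphate instead.

Set up the batch as follows.

1. Remove the background with no anchor between 380 and 410 cm⁻¹, checking any automatically chosen points.
2. Begin with an averaged, high-resolution spectrum. Fit 375–500 cm⁻¹ using four Gaussians for phosphate and a fifth near 392 cm⁻¹.
3. Add the four phosphate areas, omit the fifth, and divide by the collagen area.
4. Confirm that the fit stays stable before using it on noisier or coarser spectra.

If fitting is impractical, integrate just 410–460 cm⁻¹. Both routes are recommendations that have not been tested against each other. The window still contains organic signal lying under the band, roughly 15% of its area in bovine cortical bone, and the fit may assign that signal to phosphate too. Do not subtract that percentage from your values.

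If some ratios have already been calculated with the shoulder included, take the most and least mineralised samples. From a single fit of each, calculate the ratio with and without the fifth area. Comparing wide and narrow windows will not serve, because narrowing also discards phosphate. Fit deproteinised bone identically as a control, and revise the baseline or fit unless its fifth area is close to zero.

A shift within the scatter of repeat measurements means the shoulder matters little, though it does not rule out bias from the underlying signal. If the shift exceeds that scatter, reprocess all samples from both regions with the same settings.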